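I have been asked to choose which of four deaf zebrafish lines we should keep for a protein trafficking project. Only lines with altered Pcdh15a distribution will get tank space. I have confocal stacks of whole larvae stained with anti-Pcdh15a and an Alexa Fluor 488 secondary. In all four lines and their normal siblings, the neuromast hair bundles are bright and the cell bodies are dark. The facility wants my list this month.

Images like these arise when protein piles up at its destination while the traveling pool stays below detection. Impaired transport can still fill bundles, and dark sibling cell bodies leave no loss to see, so I could discard the very line we need. Before choosing, I will restain with biotinylated secondary, avidin-biotin-peroxidase complex, then fluorescent tyramide. I will tune on wild type until cell bodies exceed background without plateauing, then develop every line identically, including no-primary and Pcdh15a-deficient controls. My list will rest on relative cell-body signal, with bundles scored from parallel conventional stains.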